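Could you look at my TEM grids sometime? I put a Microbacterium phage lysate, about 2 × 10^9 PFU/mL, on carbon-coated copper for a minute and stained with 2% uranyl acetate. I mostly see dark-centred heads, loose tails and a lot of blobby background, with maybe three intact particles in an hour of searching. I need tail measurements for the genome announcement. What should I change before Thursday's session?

The main thing I'd change is the sample: make a fresh lysate, then gently concentrate and wash it. I can't inspect the grids, but dark centres usually mean empty heads filled with stain. Together with loose tails, that suggests damaged or unassembled particles, while the blobs are probably medium and cell debris. Your titre is also marginal, so aim for at least 10^10 PFU/mL.

Flood two or three webbed plates with phage buffer containing 10 mM magnesium and 1 mM calcium, collect without scraping, and filter. Spin 1 mL at about 20,000 × g for an hour at 4 °C, remove nearly all the liquid, and let the pellet, which may be invisible, soften in 50 to 100 µL of buffer overnight in the fridge. Don't vortex, freeze or add chloroform. Titre it if time allows. If spinning costs you most of the PFU, exchange the buffer in a 100 kDa centrifugal filter instead.

Glow discharge the grids just before use, since hydrophobic carbon binds and stains poorly. Apply 5 µL for three to five minutes, rinse quickly on two drops of water, and stain for 30 seconds with freshly spun 1% uranyl acetate. Blot from the edge, leaving a thin film. Avoid phosphate buffers, which precipitate the stain.

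Also bring a grid of unspun fresh lysate and one stained with neutral 2% ammonium molybdate, without water rinses. A higher proportion of intact particles on the first implicates the spin, and on the second, the rinses or acidic stain. If Thursday is too close for new plates, concentrate what you have.

Measure from the base of the head to the tail tip with ImageJ's segmented line tool, using only full-headed particles with attached tails. Ten is a good target for an announcement, reported as mean, standard deviation and number measured. Your three intact particles count too, if you saved calibrated images.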